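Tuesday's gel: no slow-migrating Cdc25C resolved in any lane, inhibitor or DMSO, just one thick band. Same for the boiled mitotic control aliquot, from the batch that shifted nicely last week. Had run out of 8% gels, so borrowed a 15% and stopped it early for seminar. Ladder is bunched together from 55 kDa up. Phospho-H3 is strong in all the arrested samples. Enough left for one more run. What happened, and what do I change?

Almost certainly the gel. A 15% stopped early barely separates anything in the Cdc25C range, so the shifted and unshifted forms ran as one thick band. The bunched ladder and the collapsed mitotic control both fit that, and strong phospho-H3 says the arrest worked. I can't conclude anything about the inhibitor yet.

For the last run, I'll wait for an 8% or cast one. A 10% run long would do at a pinch. Run at about 80 V through the stack, then 120 V until the 40 kDa marker is near the bottom, and check that 55 to 100 kDa is well spread before transferring. Load a little less if the band was saturated, with DMSO and inhibitor side by side, flanked by the mitotic control and an asynchronous lysate. H3 will run off, but I already have that result.

Before committing the samples, I'll run just those two controls on a gel from the same batch, if there's mitotic control to spare. If the shift is back, go ahead. If it's missing despite a good ladder, make fresh mitotic lysate with phosphatase inhibitors and compare it with the stored aliquot, keeping the real samples frozen until that works.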